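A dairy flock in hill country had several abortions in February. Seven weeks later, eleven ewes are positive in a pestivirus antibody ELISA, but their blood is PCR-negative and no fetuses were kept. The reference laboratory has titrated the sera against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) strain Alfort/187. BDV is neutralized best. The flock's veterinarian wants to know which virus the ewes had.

**1. How does such a ranking arise?**

Antibodies cross-neutralize pestiviruses according to shared epitopes, which do not follow species boundaries neatly. Ewes infected with a CSFV-related ovine pestivirus can neutralize genotype 2 CSFV strongly, BDV modestly, and genotype 1 strains such as Alfort/187 weakly. BDV may therefore lead simply because genotype 2 is missing.

**2. What should the laboratory run?**

It should titrate each serum to endpoint, in parallel, against Alfort/187, two genotype 2 strains (Diepholz and Catalonia01), BVDV-1, BVDV-2, two BDV strains including a local one, and ideally the ovine virus. Each species is scored by its highest titer. The leader must exceed the runner-up at least fourfold, consistently across ewes.

**3. What can then be concluded?**

BDV is probable only if it also beats genotype 2. If genotype 2 exceeds BDV and BVDV at least fourfold, suspect the CSFV-related virus and ask the veterinary authority to exclude CSFV itself. Evidence for this pattern is thin, so confirm it by sequencing RNA from later abortions.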